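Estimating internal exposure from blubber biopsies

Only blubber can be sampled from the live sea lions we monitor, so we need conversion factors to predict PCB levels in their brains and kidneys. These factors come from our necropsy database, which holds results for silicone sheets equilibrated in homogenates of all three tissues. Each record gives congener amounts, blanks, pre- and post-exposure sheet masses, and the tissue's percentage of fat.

1. Derive f = (post-exposure mass − m) / m for each record, with m the pre-exposure mass. This approximates the lipid that entered the sheet carrying extra PCB.
2. Keep each f with its own sheet, and repeat exposures that lack weights. Borrowed values can be wrong twofold or more. Fat percentage cannot fill the gap, since sheets tend to gain around 0.6% in kidney but only half that in the more lipid-rich brain.
3. Compute C = A / [m(1 + Kf)] to strip out the lipid's share. A is the congener amount net of blanks, and K is its lipid/silicone partition coefficient, for which 23 is a rough stand-in.
4. Divide organ C by blubber C within each animal, then summarise across animals. Raw values could make the brain factor roughly 15% too low, because blubber sheets generally pick up more lipid.
5. Treat biopsy sheets the same way before applying a factor, so that both share one basis. Multiply the prediction by K if a lipid-based concentration is wanted.
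6. Carry replicate and between-animal scatter into the predictions. Support for the typical gains is slim, and brain weighings especially need checking against blanks.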